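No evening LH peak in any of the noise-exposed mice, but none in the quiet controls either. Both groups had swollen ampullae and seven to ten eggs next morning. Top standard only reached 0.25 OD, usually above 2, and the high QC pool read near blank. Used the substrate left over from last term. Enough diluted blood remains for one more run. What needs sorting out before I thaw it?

The assay failed, and the old substrate is the main suspect. The eggs show that both groups ovulated. Keep the samples frozen while you check the following.

1. Mix a little diluted HRP conjugate with old and fresh substrate. Color only with fresh confirms bad substrate. If using OPD, replace the peroxide too.
2. If neither develops, replace the conjugate and check buffers for azide, which inhibits HRP.
3. If both develop, check the antibodies, coating, dilutions and wavelength (450 nm for stopped TMB, about 490 nm for OPD).
4. Run only standards, blanks and QCs with fresh reagents. Proceed when the top standard is around 2 again and QCs are in range.

Then thaw once on ice and run both groups together with those same reagents.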